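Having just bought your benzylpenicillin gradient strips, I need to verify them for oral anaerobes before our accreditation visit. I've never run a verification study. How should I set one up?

Compare the strips against agar dilution MICs, which a reference laboratory can provide, for about 30 isolates, including Prevotella, Fusobacterium, Parvimonas, Actinomyces and, if you test it, Capnocytophaga. Strips can read penicillin MICs too low in fastidious anaerobes, so make about half the panel resistant by agar dilution, some near the breakpoint.

First, write down your breakpoints and acceptance criteria, typically at least 90% agreement within one dilution, 90% category agreement and at most 3% very major errors (false-susceptible results divided by reference-resistant isolates), which here means none. Check the plan with your quality manager.

Follow the package insert, usually McFarland 1 on supplemented Brucella blood agar, incubated anaerobically for 24 to 48 hours. Include a recommended control strain in every run. Test it and four isolates in triplicate on three days, using two operators and aiming for 95% reproducibility within one dilution.

Repeat discrepancies, checking purity and beta-lactamase production. The bias may vary by genus, so wherever misses persist, confirm routine susceptible results by agar dilution. Keep raw readings, lot numbers and a signed conclusion for the assessor.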